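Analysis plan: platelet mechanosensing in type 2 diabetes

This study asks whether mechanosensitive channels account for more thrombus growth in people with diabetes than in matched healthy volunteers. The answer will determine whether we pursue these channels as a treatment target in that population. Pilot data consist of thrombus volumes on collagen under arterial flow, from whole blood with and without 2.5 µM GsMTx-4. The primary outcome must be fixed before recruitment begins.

Each participant's blood will also be run with 1 µM NF449 alone (N) and with NF449 plus GsMTx-4 (NG), after we confirm that NF449 fully blocks P2X1. The outcome compared between groups will be 100 × (1 − NG/N), the GsMTx-4-sensitive percentage of the volume remaining under P2X1 blockade.

Inhibition relative to vehicle will be secondary, because GsMTx-4 also lowers P2X1 calcium responses by approximately 40%, and P2X1 promotes thrombus growth. That measure could exaggerate the mechanosensitive contribution and make a group difference in ATP signalling look like altered mechanosensing.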